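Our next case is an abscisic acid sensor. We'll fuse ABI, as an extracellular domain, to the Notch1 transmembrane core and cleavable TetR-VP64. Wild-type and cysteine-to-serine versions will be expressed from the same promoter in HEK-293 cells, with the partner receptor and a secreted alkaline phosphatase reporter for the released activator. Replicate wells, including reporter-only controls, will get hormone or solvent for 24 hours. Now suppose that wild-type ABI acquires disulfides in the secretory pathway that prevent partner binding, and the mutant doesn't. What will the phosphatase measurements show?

Phosphatase will rise when hormone joins ABI to its partner and promotes Notch cleavage, releasing TetR-VP64. Disulfide-bonded wild-type ABI cannot make that contact, whereas the mutant can. Could the substitutions simply change how much receptor we have? That could shift the background and the size of the response, but we compare each construct with its own solvent control, which shares its expression level. Extra receptor would not make a nonbinding ABI respond to hormone.

We therefore expect low, unchanged activity in reporter-only wells, and background activity from leaky cleavage in wild-type wells, with or without hormone. Only the mutant will give more phosphatase with abscisic acid than with solvent.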